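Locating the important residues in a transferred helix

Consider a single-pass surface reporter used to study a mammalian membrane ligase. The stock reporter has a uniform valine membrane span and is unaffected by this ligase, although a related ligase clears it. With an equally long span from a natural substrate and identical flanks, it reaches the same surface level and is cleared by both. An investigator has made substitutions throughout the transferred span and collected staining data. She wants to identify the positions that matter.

A substitution scan can suggest a false motif when a ligase needs only a permissive helix, because new side chains may obstruct a process that never depended on the old ones. Here the stock reporter rules out that situation. Its featureless span reaches the surface and supports removal by a related enzyme, yet this ligase acts only when the natural sequence is supplied. The investigator can map positions in the usual way.

First, check each variant's surface expression without ligase. Set aside poorly expressed variants, since they say little about recognition.

Second, calculate susceptibility as 1 − (log P − log B)/(log M − log B). P is the geometric mean staining with ligase, M is that without ligase, and B is that of reporter-negative cells. Zero means no removal, and one means removal to background. Use the unmutated transferred span and a resistant tail truncation as references.

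Third, compare positions using nonpolar and weakly polar substitutions. At an important site, nearly all of these should impair removal. Give little weight to a position where only an occasional replacement has an effect.

Fourth, plot the candidates on a helical wheel. Effects separated by three, four and seven residues fall along one face and strengthen the assignment.

Fifth, extend the scan several residues into each juxtamembrane region, because dependence on the helix does not exclude a contribution from its surroundings.

Finally, put the candidate residues into the stock reporter at their corresponding positions, singly and together. A single residue may restore only a small part of the response, so include enough replicates to detect weak rescue.

Positions supported in this way can be reported as sequence determinants of downregulation. Staining alone does not show that they touch the ligase, nor whether a resistant variant fails to bind the enzyme or never encounters it.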